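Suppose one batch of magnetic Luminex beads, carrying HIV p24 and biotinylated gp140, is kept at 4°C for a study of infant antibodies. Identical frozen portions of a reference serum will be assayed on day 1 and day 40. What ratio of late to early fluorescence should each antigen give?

In the linear range, signal ≈ antibody level × bead response × run factor. Identical serum cancels, leaving:

Ratio = bead response ratio × run factor ratio.

Weeks of refrigeration can push the result above or below one, especially for biotinylated antigens. Sharing a plate cancels the run factor, so stored signal ÷ freshly coupled signal isolates the beads.

These beads tolerate brief freezing, so first try single-use −80°C aliquots, frozen at coupling in PBS with BSA, Tween-20 and azide. Compare them with refrigerated beads at 24 hours and day 40, adding fresh beads then. Choose the storage whose stored-to-fresh ratios stay nearest one.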